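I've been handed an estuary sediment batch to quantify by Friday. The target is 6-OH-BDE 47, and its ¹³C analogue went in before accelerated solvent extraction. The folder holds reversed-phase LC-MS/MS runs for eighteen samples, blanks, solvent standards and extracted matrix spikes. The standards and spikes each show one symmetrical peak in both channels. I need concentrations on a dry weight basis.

A hasty result that included neighboring peaks would count other isomers as my analyte. Adding an earlier peak makes sense for 6'-OH-BDE 100, where native and label both convert and extraction enhances the change. My congener is different, and its label comes through extraction as one peak, so I have no product to add.

I'll integrate the labeled peak and its confirmed, coeluting native partner as usual. I'll convert their ratio with the calibration line, multiply by ng of label per gram of dry sediment, and report recoveries alongside.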